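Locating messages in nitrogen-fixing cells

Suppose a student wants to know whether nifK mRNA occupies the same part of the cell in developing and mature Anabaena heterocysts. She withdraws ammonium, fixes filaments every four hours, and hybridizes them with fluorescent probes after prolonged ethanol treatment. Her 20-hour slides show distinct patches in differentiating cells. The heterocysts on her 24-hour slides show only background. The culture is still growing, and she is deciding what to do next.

She should sample again near 48 hours, and at several times in between. Stopping now assumes that detectability only worsens with age, whereas heterocysts can pass through a blank interval and then label again. Their envelopes probably become leakier, although this is unmeasured and timing may vary among strains.

Late labeled cells with thick envelopes and reduced pigment are mature, and should not be recorded as new proheterocysts. She should report what proportion of mature cells label, since these may be unrepresentative. Interpreting the blank requires a ribosomal RNA access control and an independent nifK measurement.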